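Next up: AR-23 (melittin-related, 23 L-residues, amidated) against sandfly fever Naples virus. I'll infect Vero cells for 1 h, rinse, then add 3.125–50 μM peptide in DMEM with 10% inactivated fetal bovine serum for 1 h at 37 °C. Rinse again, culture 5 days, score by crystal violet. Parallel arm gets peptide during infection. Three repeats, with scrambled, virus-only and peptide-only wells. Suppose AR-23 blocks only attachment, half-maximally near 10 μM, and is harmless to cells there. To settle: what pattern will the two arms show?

An attachment blocker works only while virus is binding, and crystal violet stains the cells that survive. Serum proteases could degrade an L-peptide, but it only has to last one hour in heat-inactivated serum, so any loss should at most nudge the midpoint upward. The five-day culture doesn't depend on its survival, since it has already been rinsed away.

The arm treated during infection should therefore show dose-dependent protection, with little at 3.125 μM, roughly half-maximal inhibition around 10 μM and more at higher nontoxic doses. The arm treated afterwards should resemble virus-only wells, because attachment has already happened and no peptide remains to block later spread.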